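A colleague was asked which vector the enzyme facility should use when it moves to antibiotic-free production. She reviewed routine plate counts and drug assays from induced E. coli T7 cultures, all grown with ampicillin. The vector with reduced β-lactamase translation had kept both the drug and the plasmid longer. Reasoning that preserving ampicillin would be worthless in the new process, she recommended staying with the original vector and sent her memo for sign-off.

Compare the two vectors without ampicillin before rejecting the weakened one. The memo assumes that its advantage comes from longer selection, but none of the records tests that. Cells that make less β-lactamase also bear less production burden, which may matter even beside a heavily expressed enzyme. The advantage can carry over almost intact to drug-free medium, so the facility could be discarding the better vector.

The revised memo should rest on the following work.

1. Run replicate cultures of each vector with and without ampicillin, and split each into induced and uninduced flasks. This separates the drug's effect from the loss caused by production.

2. Collect samples at induction, at intervals of a few hours including normal harvest, and overnight. A useful lead at harvest may be gone by morning.

3. Express retention as the ratio of colonies on ampicillin agar to colonies on plain agar. Verify that the host dies and both carriers plate fully. The weakened vector may require 20 µg/mL instead of 100.

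4. Subtract the original vector's retention from the weakened vector's in each medium. Comparable gains mean that the benefit is independent of selection and favour the weakened vector for the new process. A smaller drug-free gain means that selection contributes. Only if the gain vanishes does the memo's reasoning stand.

5. Compare the production period with the measured time that ampicillin exceeds the host's minimum inhibitory concentration. Do not substitute an estimate from half-life. A drug that is exhausted early is a poor explanation for a gap that opens hours later.

Any surviving advantage should be described as probably due to lower burden, since the control does not establish that mechanism. The facility should also measure yield and check each product. Plasmid loss may only be postponed, better retention need not give more enzyme, and an aggregating protein may show no benefit.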